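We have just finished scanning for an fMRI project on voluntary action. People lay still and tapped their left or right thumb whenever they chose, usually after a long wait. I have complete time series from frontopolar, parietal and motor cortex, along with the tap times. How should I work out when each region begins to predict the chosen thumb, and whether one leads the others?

Most people would line up the scans on each tap and report the first time point that beats shuffled labels. That can yield a long ramp from a signal with no forecasting power. Alignment discards occasions when a pattern led to nothing, and slow signals stay separable backward from the tap, so the apparent lead reflects relaxation time. Shuffling, cross-validation and causal filtering all miss this, because the selected epochs really are different. Here is what I would do, with the first three steps as your main analysis.

1. Keep whole runs. Cut windows at regular times through every wait, each using only scans already acquired.

2. Give each window the label of the next thumb. Also label it left, right or nothing within each of several horizons. Leave test frequencies as they are, and never sort windows by time until the tap, since that recreates the bias.

3. On held-out runs, subtract the log loss of a model using the signal from that of a model without it. This estimates I = H(R) − H(R|S), where H is entropy, R the outcome and S the signal. Score thumb and timing separately.

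4. Cluster each region's patterns into states and estimate their transition matrix at the scan interval Δt. Take the eigenvalue λ with the second-largest magnitude and compute the relaxation time, τ = −Δt/ln|λ|. Select history length by held-out likelihood, and confirm that τ holds steady as you vary the number of states.

5. Simulate these dynamics, with taps triggered from thumb-associated states by an independent random gate matched to your tap rate. Run the aligned classifier on the result. If it reproduces your ramp, that onset cannot establish an early decision.

Claim only the horizons that succeed in step 3, and compare τ before saying that one region leads. Real prediction remains possible, particularly when waits are comparable to τ. The approach needs a lot of data and has support only from simple models, so check that your estimates agree across separate runs.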